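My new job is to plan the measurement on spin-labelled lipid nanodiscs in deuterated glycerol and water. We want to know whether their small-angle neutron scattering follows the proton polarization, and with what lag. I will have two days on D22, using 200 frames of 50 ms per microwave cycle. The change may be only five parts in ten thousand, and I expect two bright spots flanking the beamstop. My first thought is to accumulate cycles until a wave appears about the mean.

A wave alone would prove little. This detector produces its own, approaching a thousandth in spots like mine, and it is locked to the frames. Counting longer just measures it more precisely. There can also be a low-Q background as large as my signal, likely from spread along the wires.

So I'll start by reducing those spots as far as possible. I won't normalize to them unchecked, since their wave would then appear throughout my data.

Next I need a blank with comparable statistics and the same microwaves, trigger, frames, geometry and beamstop. Diluted nanodiscs would cancel some real signal, so I prefer matched solvent, and I'll verify that it gives the same spot modulation.

With both runs scaled alike, I'll subtract each cycle mean to get Z(Q,k), then form C = (2/200)ΣZ cos(2πk/200) and S = (2/200)ΣZ sin(2πk/200) over frames k. Assuming a stable detector, sample minus blank gives the corrected pair, whose atan2(S,C) I can compare with the NMR phase.

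This is serviceable, without being established as better than fitting the background. I'm splitting the two days between nanodiscs and cycled solvent.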